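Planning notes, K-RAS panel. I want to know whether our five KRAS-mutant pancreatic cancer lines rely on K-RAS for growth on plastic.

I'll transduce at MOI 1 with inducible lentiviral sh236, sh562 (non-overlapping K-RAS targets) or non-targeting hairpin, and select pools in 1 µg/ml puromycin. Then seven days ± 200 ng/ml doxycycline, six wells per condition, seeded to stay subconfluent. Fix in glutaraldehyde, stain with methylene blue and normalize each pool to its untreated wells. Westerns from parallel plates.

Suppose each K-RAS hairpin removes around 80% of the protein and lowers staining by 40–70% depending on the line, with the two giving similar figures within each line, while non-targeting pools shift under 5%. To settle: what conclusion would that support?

The first alternative I would consider is that sh236 slows growth through unintended targets or general toxicity. For that to explain your result, sh562 would need its own unrelated effect of similar size, tracking sh236 across all five lines. That is unlikely for non-overlapping sequences giving comparable knockdown. The shift of under 5% in the non-targeting pools also leaves doxycycline and hairpin induction far short of explaining a 40–70% drop, while comparing each pool with itself accounts for differences from transduction and selection.

The other question is whether methylene blue reports growth fairly in these cells. It relies on adherent cells that stay put through fixation and washing, with reasonably similar stainable material per cell. Pancreatic lines growing as subconfluent monolayers and fixed in glutaraldehyde suit it well. K-RAS depletion can change cell size and spreading, but the dye follows biomass rather than footprint. To produce your result with unchanged cell numbers, each cell would have to lose roughly half its stainable material, or a similar share of healthy cells would have to wash away. Neither is likely, and any enlargement of arrested cells would make you underestimate the effect on cell number.

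Your result would support the conclusion that all five lines depend on K-RAS for full growth on plastic, with about 80% depletion reducing seven-day biomass by 40–70%. I would word it as K-RAS dependence, since the hairpins are not described as mutant-selective. The endpoint does not separate slower division from death, and the remaining growth does not establish independence, because about a fifth of the protein remains and knockdown takes time to develop. For the question you set, the answer would be yes.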